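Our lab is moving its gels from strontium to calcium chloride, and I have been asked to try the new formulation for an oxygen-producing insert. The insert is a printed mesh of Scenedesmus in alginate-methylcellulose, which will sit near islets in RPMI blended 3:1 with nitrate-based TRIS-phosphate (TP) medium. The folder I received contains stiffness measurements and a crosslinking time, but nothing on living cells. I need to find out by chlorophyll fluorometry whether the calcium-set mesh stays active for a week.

Before I credit or blame calcium, I have to control what happens as the mesh leaves the bath. With strontium, putting Scenedesmus directly into the RPMI blend can kill it, though the damage takes days to show. An immediate five-minute stay in TP averts this, while a few seconds of washing hardly helps. I cannot assume calcium behaves likewise, because that is untested and no one knows why the treatment works.

For each salt, then, I want three sets. One will be drained, promptly submerged in TP for five minutes and moved to the blend. Another will skip the TP, and the last will live in TP all week. The strontium sets will get ten minutes in 70 mM SrCl₂.

My readout on days one, four and seven is (Fm′ − F)/Fm′, taking F as the steady signal in the light and Fm′ as its peak during a saturating flash. I will track color and oxygen too, since recovery can take most of the week. If only the directly transferred calcium meshes fail, I can keep the new formulation and make the soak mandatory.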